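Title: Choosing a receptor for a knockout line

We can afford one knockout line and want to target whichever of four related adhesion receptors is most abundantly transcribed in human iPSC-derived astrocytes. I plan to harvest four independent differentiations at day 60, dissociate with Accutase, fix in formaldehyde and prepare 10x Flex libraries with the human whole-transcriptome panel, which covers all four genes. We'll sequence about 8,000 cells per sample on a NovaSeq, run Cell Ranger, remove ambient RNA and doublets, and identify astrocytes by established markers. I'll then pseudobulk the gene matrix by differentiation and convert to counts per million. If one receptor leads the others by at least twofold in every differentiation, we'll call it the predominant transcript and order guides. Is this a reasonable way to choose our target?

The decision rests on comparing different genes within the same cells, so what matters is whether one transcript of each receptor has a similar chance of being counted.

Several possible distortions seem limited. Accutase may clip surface receptors, but the measurement concerns RNA, and a brief dissociation is unlikely to reorder established transcript levels greatly. Contaminating cell types and ambient RNA are addressed by marker selection and cleanup. Pooling thousands of cells should overcome sparse detection unless all four genes are barely expressed. Formaldehyde fixation is an intended part of the chemistry.

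The counting method is more troubling. Flex detects pairs of probes that hybridise to a transcript and are then ligated. A gene's count therefore depends on how many probe pairs target it, how efficiently they bind and ligate, how accessible their sites are after fixation, and which isoforms contain those sites. Inclusion in the panel does not mean that the four genes are measured with equal sensitivity. These effects largely cancel when one gene is compared across samples, but they remain when different genes are compared, and could plausibly exceed twofold.

The planned safeguards would not expose this. Counts per million divides all four genes by the same total, leaving their ratios unchanged. Every differentiation uses the same probes, so a favourably detected receptor could lead convincingly four times while actually ranking second or third. Dividing by probe number would remove only part of the bias.

There is therefore a substantial risk of knocking out the wrong receptor. The bias is nearly certain to exist, although whether it reverses this ranking is unknown. The one recommended change is to base the ranking on conventional bulk RNA sequencing of unfixed astrocytes from the four differentiations, sorted if the cultures are mixed, using length-corrected abundances from reads that distinguish the four genes. Guides can then be ordered if the twofold lead holds in those data, with Flex needed only if cell-level information is also wanted.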